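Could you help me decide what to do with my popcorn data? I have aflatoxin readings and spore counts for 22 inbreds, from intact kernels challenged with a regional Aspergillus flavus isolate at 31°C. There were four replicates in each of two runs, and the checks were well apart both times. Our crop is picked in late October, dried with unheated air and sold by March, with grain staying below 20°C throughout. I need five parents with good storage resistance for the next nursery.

You can choose them from the data you already have. I would ask for another assay if your popcorn were harvested or stored in the mid-thirties. Such heat can strip a kernel of resistance while barely slowing aflatoxin formation, so winners at 31°C would have to prove themselves again at about 35°C. Your grain stays under 20°C from picking to sale, which removes that reason for retesting.

Start by taking logs of the toxin readings and fitting inbred and run effects. Your checks show that the assay discriminated, so rank the inbred means with their confidence intervals and make sure the leaders did well in both runs.

Next, examine sporulation separately, because a line with little toxin can still support many spores. Where toxin means are too close to distinguish, prefer the line with fewer spores.

Then put the best five into the nursery. If shelling often damages your kernels, give those five a separate test with a shallow cut over the embryo, as an advantage in whole grain may disappear after injury.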